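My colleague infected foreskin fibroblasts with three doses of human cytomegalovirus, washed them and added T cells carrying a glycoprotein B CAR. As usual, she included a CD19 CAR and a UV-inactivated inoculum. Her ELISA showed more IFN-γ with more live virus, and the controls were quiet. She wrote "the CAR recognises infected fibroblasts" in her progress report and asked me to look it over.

That sentence is premature. Infected fibroblasts release gB-bearing virions after the wash, and these may activate the CAR themselves. UV-inactivated virus yields no progeny and the CD19 CAR cannot bind gB, so neither control separates the explanations. I advised incubating both CAR populations and non-transduced cells with graded amounts of purified virions for 24 hours, without fibroblasts. IFN-γ from the gB CAR alone would reveal virion recognition. Whatever that shows, she should support her sentence with surface gB staining and specific lysis of infected cells.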